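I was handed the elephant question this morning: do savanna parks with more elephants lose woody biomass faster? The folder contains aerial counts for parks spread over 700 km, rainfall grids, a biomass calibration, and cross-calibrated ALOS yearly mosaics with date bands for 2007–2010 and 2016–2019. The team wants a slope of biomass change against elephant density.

My slope is only as good as the change map. Neighbouring parks share satellite paths, so one wet early overpass could look like browsing damage. Rainfall is a tempting covariate, but mosaic stripes can track wetness poorly, probably partly because the provider has adjusted them.

So I need all 16 early–late maps of annual percentage change, in linear power at one hectare. I'll cut them by acquisition gap inside windows 240 km across track by 90 km along. Each piece gets two outer quartiles and the share of wooded pixels above the all-pair median. Anything outside the window's 10th–90th percentiles earns a flag. Moving by thirds of a window, I'll discard a pair wherever most windows object.

The crucial step is weighting each year, and its date, by the pairs it keeps. Only then will I composite, convert to biomass, calculate annual change and fit against elephant density.

Could I be screening out real, park-wide damage? I'll check known damaged sites and refit with other windows and cutoffs. I still can't detect bias affecting a whole period.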